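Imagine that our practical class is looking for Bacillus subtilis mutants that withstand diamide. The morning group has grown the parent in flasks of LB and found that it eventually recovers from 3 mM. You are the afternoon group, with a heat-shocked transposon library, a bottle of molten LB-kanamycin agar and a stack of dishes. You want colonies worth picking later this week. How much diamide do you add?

If you said 3 mM, you will probably get bare agar. A flask holds a crowd of cells that can likely use up the oxidant together. Each plated cell faces a steady supply alone.

So begin about ten times lower, and let fresh plates decide. Pour 0, 75, 150, 300, 450 and 600 µM, and spread the library exactly as you would for screening. At 40 hours, choose the dose with separate colonies and no little satellites. Why such small steps? Half the right dose can let weak cells through, while twice that dose can stop everything.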